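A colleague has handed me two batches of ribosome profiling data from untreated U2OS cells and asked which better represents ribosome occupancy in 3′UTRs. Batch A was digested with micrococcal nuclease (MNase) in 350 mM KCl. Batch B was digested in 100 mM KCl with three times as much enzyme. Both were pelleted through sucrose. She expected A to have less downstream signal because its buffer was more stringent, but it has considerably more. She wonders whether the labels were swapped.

I see no reason yet to blame the labels. This is the direction I would predict, because 3′UTR footprints resist salt and are unusually vulnerable to digestion. A had high salt and less enzyme, and both favor keeping them. I need to think of KCl as a setting of the nuclease reaction, since it cannot be trusted to rinse off non-translating material.

These batches cannot separate salt from dose, and the salt effect has not held consistently between labs, so I will check it here. I will take one lysate, adjust halves to 100 and 350 mM, and give each a range of MNase doses. For every tube I want 3′UTR reads as a fraction of all mRNA reads, along with a gradient trace, footprint sizes and the 18S rRNA fraction. If equally digested samples agree regardless of salt, altered enzyme activity is the likely explanation.

I will tell her that neither batch gives a protocol-independent occupancy. Conditions like A suit studying these fragments, while conditions like B suit suppressing them.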